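To measure how well engineered bacteria catch harmless virus particles, researchers count the bacteria that pick up a fluorescent signal. Particles lacking the targeted surface protein serve as the blank. Unfortunately, these can be sticky in their own right, probably through sugars, and subtracting them makes capture look poorer than it is.

Mycologists face similar arithmetic with a genetic switch that turns a fungal gene down in mouse lung but leaves it on in brain. The brain seems a free control, yet the fungus can struggle there too, probably from excess gene activity. In each case, the yardstick carries an effect resembling the one being measured.

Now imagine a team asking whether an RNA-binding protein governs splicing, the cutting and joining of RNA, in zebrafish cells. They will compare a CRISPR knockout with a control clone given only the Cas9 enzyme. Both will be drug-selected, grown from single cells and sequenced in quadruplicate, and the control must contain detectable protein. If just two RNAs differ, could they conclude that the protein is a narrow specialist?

Once again, the yardstick has a history, and any shift towards the experimental condition will cancel out. The selected clone stands where the sticky particles and the brain stood. Should it contain only a little protein, those two RNAs might simply be the most sensitive of many targets.

Control clones can carry far less protein than the cells they came from, even while its essential job gets done. That knowledge rests on one cell line, and the reason is unknown, so the team needs to look for itself. It should measure the control's protein against stepwise dilutions of extract from the original cells, and examine splicing in those cells too. Until then, it can report two differences between these clones, while stating that wider effects at normal protein levels remain possible.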